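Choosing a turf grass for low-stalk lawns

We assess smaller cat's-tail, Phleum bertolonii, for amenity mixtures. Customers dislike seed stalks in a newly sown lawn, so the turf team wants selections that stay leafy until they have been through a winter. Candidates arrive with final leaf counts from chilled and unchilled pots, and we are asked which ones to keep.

In timothy, a close relative, leaf number often barely moves even when flowering depends on cold. Discarding candidates with unchanged counts could therefore remove the very plants wanted. The timothy evidence is slim, so compare counts with heading in this species yourself.

1. Expose vegetative candidates and known references to 4–6 °C and short days for 0, 2, 10, 12 or 15 weeks, with a shared finishing date. Chilled pots establish that a candidate can flower.
2. Move them to 15–20 °C at 16 h, with a second set at 20 h. Very long days can substitute for cold in timothy, which matters for lawns in the far north.
3. Track heading for around 100 days, listing headless plants too, since late heads are easily missed.
4. Score main and side tillers separately as vegetative, elongating or generative. Cut open uncertain tips, because a stalk may carry no inflorescence.
5. Shortlist candidates that head only after chilling and make few elongating tillers without it. Name the photoperiod at which this holds, and rerun the test before recommending them.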